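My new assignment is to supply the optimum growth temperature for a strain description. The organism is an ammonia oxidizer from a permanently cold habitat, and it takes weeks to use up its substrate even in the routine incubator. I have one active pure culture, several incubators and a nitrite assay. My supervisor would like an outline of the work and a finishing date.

What does this number have to mean? Someone should be able to keep the strain at that temperature indefinitely. One round of bottles cannot show that, since the early winner might lose speed at every transfer. Even one subculture is too little. An inoculum fraction f permits log2(1/f) doublings, so 20% gives me only about 2.3 per passage. Heat damage might build up over generations, although that explanation is untested.

I will start triplicates across the range, 2–3 °C apart near and above the routine temperature, and get rates from the exponential slope of ln(nitrite) versus time. Then I will take the leader, its neighbors and a routine-temperature control through a minimum of three passages, keeping the dilution and the nitrite level at transfer fixed.

Plotting rate by passage will show me which lines keep slipping against the control. Those count as transient activity, as do lines with shrinking final nitrite. I will name the fastest remaining temperature as the optimum.

The coldest bottles will set the finishing date, so I will ask for at least a year.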